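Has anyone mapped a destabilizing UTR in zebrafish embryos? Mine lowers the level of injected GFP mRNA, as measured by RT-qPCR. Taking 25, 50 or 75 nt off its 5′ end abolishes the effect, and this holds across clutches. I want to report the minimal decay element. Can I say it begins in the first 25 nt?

The usual practice is to stop where activity disappears, but that can confuse losing necessary sequence with leaving disruptive sequence behind. Your cuts might all leave part of an expendable hairpin that obstructs the real element. More clutches cannot reveal that.

Use a structure prediction to delete whole domains, adding several cuts 5–10 nt apart just past each. Report the shortest fragment that reliably drives decay, whatever longer fragments do. Evidence for this trap is slim, and unstructured motifs are probably less vulnerable. If decay never returns, keep your boundary.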